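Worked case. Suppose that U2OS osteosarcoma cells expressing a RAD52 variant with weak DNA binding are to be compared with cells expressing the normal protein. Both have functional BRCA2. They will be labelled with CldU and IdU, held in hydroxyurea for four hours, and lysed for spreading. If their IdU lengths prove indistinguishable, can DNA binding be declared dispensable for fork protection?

The inference treats a visible structure as a complete one. Yet a detector satisfied by either member of a pair cannot distinguish one survivor from two. Here the antibody is satisfied by either nascent strand of a reversed fork. Loss of just one appears to occur in RAD52-inhibited fibroblasts, and is worth suspecting with this variant, which would then be wrongly classed as protective.

Equal lengths therefore leave the question open until S1 nuclease has removed any unpaired survivor. Permeabilise both lines, incubate with 20 U/mL S1 or buffer for 30 minutes at 37°C, and then spread. Variant-specific shortening that needs S1, and is prevented by 50 µM mirin during stalling, would indicate concealed degradation. Because S1 also cuts at gaps, confirm by non-denaturing immunofluorescence, after a 20-minute IdU pulse, that the exposed DNA is nascent.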